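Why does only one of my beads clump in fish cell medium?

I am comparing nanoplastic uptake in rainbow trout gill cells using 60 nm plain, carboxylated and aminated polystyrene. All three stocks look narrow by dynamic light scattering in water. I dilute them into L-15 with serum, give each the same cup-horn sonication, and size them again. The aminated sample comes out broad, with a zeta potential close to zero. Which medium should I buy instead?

Before replacing the medium, measure an aliquot that has never been sonicated. Sonication can itself aggregate aminated polystyrene in serum-containing medium, even at settings that suit plain and carboxylated beads. Your zeta potential does not settle the matter, because nearly neutral beads can remain mostly single at first.

Split a fresh dilution, vortex one half and sonicate the other. Size both immediately alongside a medium blank. If only the sonicated half broadens, drop that step. If both are poor, investigate the medium, bead concentration and stock.

For each surface, use the gentlest treatment that repeatedly gives one main peak near the bead size and a polydispersity index around 0.2 or lower. The treatments may differ, since it is the dispersions that must match for uptake to be comparable. Confirm by electron microscopy that most beads are single.

Prepare aminated beads just before dosing and remeasure after the exposure, as they can cluster slowly anyway. The evidence comes from a narrow set of conditions, so let your own split sample decide for L-15.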